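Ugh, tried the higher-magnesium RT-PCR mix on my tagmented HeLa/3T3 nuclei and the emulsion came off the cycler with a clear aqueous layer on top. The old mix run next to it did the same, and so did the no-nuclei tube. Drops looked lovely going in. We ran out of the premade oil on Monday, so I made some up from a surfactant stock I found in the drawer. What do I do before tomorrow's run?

Your homemade oil is almost certainly the culprit, since the drops merged regardless of mix or nuclei. The surfactant may be too dilute, degraded or unsuitable for thermocycling. Borrow premade PCR droplet oil if you can, and test today:

1. Check the stock's identity and concentration, since it may already be diluted. Make 2% and 5% w/w in HFE-7500, preferably with fresh fluorosurfactant.
2. Make nuclei-free drops with each oil, using the higher-magnesium mix.
3. In one extra tube, replace the oil underneath with 5% surfactant in FC-40, which usually survives heating better.
4. Run the full programme with the heated lid, then compare drop sizes under the microscope.

Use whichever stays uniform. If none does, hold off tagmenting more nuclei until new oil arrives.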